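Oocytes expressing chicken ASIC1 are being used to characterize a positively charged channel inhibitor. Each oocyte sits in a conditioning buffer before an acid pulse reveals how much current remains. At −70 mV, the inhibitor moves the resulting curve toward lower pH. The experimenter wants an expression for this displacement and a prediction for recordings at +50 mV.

The pulse counts channels that escaped desensitization, giving normalized current A = 1/[1 + 10^(n(pH50 − pH))].

Suppose drug at concentration B binds closed and desensitized channels with dissociation constants Kc and Kd. Their equilibrium weights grow by 1 + B/Kc and 1 + B/Kd, so the control-minus-drug midpoint is

Δ = (1/n) log10[(1 + B/Kc)/(1 + B/Kd)].

No opening is required. For an external cation of charge z binding a fraction δ into the field, K(V) = K(0)exp(zδFV/RT). Depolarization therefore drives Δ toward zero, unless δ is zero.

Different effects can involve different sites. On ASIC3, amiloride's shift nearly vanishes at positive voltage while its slowing of decay persists. This inhibitor must be tested directly.

At each voltage, go from pH 8 through conditioning, with or without drug, to a drug-free acid pulse. Start with 20 seconds and extend until responses stabilize. Match solutions, sample every 0.05–0.1 units, fit n freely, and compare Δ. Assess block and decay separately.

Mutations can also erase Δ by changing the gating states themselves, so inspect drug-free curves before inferring lost binding.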